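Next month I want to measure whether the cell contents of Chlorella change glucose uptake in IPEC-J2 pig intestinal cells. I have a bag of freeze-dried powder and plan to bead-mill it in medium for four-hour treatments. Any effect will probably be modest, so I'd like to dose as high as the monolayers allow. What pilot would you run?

Include powder washed before milling. In IPEC-J2 treatments this short, that lifts the tolerated Chlorella dose around ten- to a thousandfold, which simple dilution would miss.

Divide a suspension of your lot, gently pellet and rinse half twice with medium, restore its volume and mill both halves. Titrate both extracts and the rinses for four hours against plain medium, scoring rounding and detachment. If washing still helps at equal blank-corrected protein, confirm that the washed extract affects glucose uptake and use half its limit. Otherwise, stay with unwashed powder.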